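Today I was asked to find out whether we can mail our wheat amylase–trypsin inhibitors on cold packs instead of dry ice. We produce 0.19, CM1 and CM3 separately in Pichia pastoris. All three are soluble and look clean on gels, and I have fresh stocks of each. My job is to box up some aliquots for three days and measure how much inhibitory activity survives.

I need a measurable starting activity before I pack anything. From Pichia, these three can lack both amylase and trypsin inhibition even when fresh. Human-cell CM3 can too, but it inhibits α-glucosidase, its best-supported readout. That evidence is sparse and may not transfer to our host or other subunits. I will therefore titrate each fresh stock against α-glucosidase, with acarbose, matched buffer and mock-purification controls. Wherever inhibition follows dose, I can report 100 × IC50(fresh) / IC50(boxed). Otherwise I will try another enzyme source and assess folding separately.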